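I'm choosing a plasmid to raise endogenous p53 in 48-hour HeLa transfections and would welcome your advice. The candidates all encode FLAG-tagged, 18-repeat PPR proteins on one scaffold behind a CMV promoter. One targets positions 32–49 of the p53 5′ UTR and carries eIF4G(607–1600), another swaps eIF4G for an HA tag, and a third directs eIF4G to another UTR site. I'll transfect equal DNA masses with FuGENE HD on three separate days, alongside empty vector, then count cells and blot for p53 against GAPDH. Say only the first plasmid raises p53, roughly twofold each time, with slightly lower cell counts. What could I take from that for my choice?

Choose the first plasmid. A roughly twofold rise in p53 on three separate days, absent with empty vector and both alternatives, would make it the best of these candidates under the conditions you intend to use.

The three proteins might accumulate to different levels, since equal DNA mass doesn't guarantee equal expression and the HA version is much smaller. That would matter if you wanted to prove that the target site or eIF4G caused the difference. But you are choosing a plasmid, and how well it expresses is part of what you are choosing. Even if it wins partly by making more protein, it is still the one that raises p53 in your 48-hour transfections.

The slightly lower counts are compatible with p53 slowing growth, although they don't establish that, and normalising to GAPDH accounts for having less material. Because the blot averages transfected and untransfected cells, the rise in those that received the plasmid is probably above twofold. Carry it forward with the same DNA mass and FuGENE ratio.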